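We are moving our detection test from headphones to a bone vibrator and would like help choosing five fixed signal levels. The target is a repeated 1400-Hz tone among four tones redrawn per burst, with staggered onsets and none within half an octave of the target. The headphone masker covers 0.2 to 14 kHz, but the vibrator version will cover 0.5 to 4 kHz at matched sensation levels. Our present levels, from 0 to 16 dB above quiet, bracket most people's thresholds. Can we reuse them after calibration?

Those levels could leave many listeners near chance throughout. Your new masker occupies three octaves around the target, where sparse random tones become difficult to separate from it. Allow for thresholds about 20 dB higher. The density formula, 10 log10(5.1/2) for the octaves outside your gap, yields only 4 dB because it counts energy alone.

Before fixing the levels, measure quiet thresholds on the vibrator. Then run an adaptive track with four masker tones within a third of an octave of 1400 Hz, preserving level and timing. Center your five levels on that threshold, since the restricted masker may be just as effective. A provisional set is 12, 20, 28, 36 and 44 dB above quiet, provided the vibrator delivers them cleanly.

The size of the shift is uncertain, so interleave both ranges over headphones in a few listeners, adding a condition with matched tones per octave. This also keeps you from blaming bone conduction for a range effect. Expect your strongest performers to change most.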